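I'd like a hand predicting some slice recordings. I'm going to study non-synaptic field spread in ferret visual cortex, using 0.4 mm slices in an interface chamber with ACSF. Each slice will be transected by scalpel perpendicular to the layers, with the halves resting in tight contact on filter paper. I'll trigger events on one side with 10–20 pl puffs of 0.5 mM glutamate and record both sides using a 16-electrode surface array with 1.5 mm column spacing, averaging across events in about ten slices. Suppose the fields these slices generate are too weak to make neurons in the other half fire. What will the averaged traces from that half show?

A cut interrupts axons but leaves a conducting path through ACSF, apposed tissue and wet filter paper. Currents generated in the active half therefore produce voltages in the other half whether or not its neurons fire, and averaging brings out these small, time-locked signals.

If the measurements proved misleading despite a complete transection, one hidden cause could be the cut itself, since damaged cells and a fluid seam change local conductivity. To distort the result substantially, however, the seam would need to insulate the halves or form a large shunt. With tight, wet contact, it is probably only tens of micrometres wide, compared with 1.5 mm between electrode columns. A modest local amplitude change is plausible, but loss or major reshaping of the signal is unlikely.

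Another hidden cause could be a reference electrode that picks up the event and adds it to every channel. This matters only if the pickup approaches the distant signals in size, which is unlikely with a remote bath reference. It would appear as a common waveform that fails to decay with distance.

The averages should show a small, passively conducted version of the source event, with essentially no delay and a broadly similar time course. It will be largest near the cut and fall steeply over successive columns, perhaps reaching noise within a few millimetres, with polarity depending on laminar position and reference. There should be no locally evoked multiunit firing or delayed, regenerating wave. Such traces demonstrate volume conduction and do not by themselves show that neurons across the cut were recruited.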